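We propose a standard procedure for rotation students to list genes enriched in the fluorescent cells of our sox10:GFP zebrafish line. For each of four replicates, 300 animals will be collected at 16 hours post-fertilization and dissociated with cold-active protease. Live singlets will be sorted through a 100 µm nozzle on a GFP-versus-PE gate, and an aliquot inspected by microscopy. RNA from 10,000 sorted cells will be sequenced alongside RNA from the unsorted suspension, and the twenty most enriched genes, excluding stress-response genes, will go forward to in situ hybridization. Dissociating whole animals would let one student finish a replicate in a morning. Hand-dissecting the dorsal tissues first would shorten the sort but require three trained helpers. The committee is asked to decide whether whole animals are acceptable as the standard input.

The first thing I would worry about is whether whole animals leave too few fluorescent cells to sort. Assuming roughly 10,000 cells per embryo, 300 embryos supply three million, so you need to recover only about 0.3% as GFP-positive singlets. With cranial neural crest well established at 16 hours, that looks like a modest demand.

Whole animals also bring more yolk and autofluorescent debris, which could pass for dim GFP cells. But autofluorescence appears in both channels, which is what the GFP-versus-PE gate exploits, and pigment cells have not yet differentiated. The live singlet gate and microscopy cover the remaining concern. A longer sort might induce stress transcripts, but cold dissociation limits that response and you exclude those genes from the shortlist. Dissecting 300 embryos would add its own delay and injury.

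What about fluorescent cells outside the neural crest? The otic placode expresses sox10, and a transgene can have ectopic expression. That would matter if you were promising a pure crest profile, but you are asking for genes enriched in the fluorescent cells, so these are legitimate hits, and the in situs will locate them. Dorsal dissection would probably retain the otic tissue anyway.

That leaves the reference sample. Against whole embryos, some broadly dorsal or neural genes may rank higher than they would against dorsal tissue. They would still be enriched in the fluorescent cells, and the whole embryo is the natural comparison for choosing probes that stand out in a whole mount. Dissection would also make that reference depend on where each helper cuts, an unwelcome variable in a procedure passed between students.

I am confident that the committee should accept whole animals as the standard input, with the procedure as written.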